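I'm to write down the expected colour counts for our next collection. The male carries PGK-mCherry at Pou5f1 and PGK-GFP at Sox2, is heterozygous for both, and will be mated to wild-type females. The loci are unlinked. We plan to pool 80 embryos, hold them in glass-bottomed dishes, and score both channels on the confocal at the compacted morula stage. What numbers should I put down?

Mendel gives me four genotypes of 20 each. Turning those into colours, however, assumes that two inserts in differently scheduled genes are both showing on the day. A cassette can become visible on its host's schedule, whatever its own promoter is supposed to do. The explanation remains open, but the consequence is that an embryo can own a marker well before displaying it.

Here red has the early host and green the late one. Double carriers will pass for red-only, and green-only carriers for wild type. Predicting four equal classes would overcount green, and I might then decide that the Sox2 allele wasn't being transmitted.

I need a separate forecast for each PGK reporter, based on strong zygotic expression: around the 8-cell stage for Pou5f1, and the blastocyst for Sox2. Each visible fraction is transmission multiplied by detectability. In morulae that makes red about 0.5 × 1 and green about 0.5 × 0. I'll write down roughly 40 red-only and 40 dark, with few or none green, allowing for some dim red carriers.

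The evidence for these onsets is qualitative, so I'll ask to keep the embryos individually, rescore at about E4.5, and genotype them. Only at that second look should I expect about 20 in each class.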